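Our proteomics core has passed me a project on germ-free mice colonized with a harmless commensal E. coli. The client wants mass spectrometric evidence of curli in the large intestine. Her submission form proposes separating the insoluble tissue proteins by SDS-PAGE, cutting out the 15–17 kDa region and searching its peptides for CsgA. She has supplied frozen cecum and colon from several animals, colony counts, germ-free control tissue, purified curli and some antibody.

The spectrometer can only see what reaches my gel slice. Curli in intestinal material may stay polymerized after the one formic acid treatment used for cultures, and would then sit in the well while I analyzed an empty piece of gel. Changing the detector does nothing about that. I need three acid and drying cycles first, plus a companion blot showing where the CsgA went.

I start by powdering each tissue under liquid nitrogen. A 50 mg portion is boiled for 10 minutes in 500 µL of SDS sample buffer and pelleted at 25,000 × g for 5 minutes, followed by two 500 µL water washes.

Next comes the part I cannot shorten. Working in the hood, I suspend the pellet in 500 µL of 90% formic acid. I freeze everything for 1 hour at −80°C and freeze-dry it for 24 hours on our acid-rated unit. Then I repeat that whole cycle a second and a third time with new acid.

The dried material goes into 50 µL of 1× SDS sample buffer and is spun for 2 minutes at 25,000 × g. Straight away, with no boiling, I load 20 µL of supernatant on each of two gels (5% stacking, 12% resolving), keeping the acid-treated standard well apart to avoid carryover. From one I cut both the monomer region and the dimer region, around 30–34 kDa. The other I transfer whole, wells included, and probe for CsgA.

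If the antibody finds CsgA only in the well, I give that sample more cycles before using instrument time. The germ-free tissue goes through everything too, and I will ask for tissue carrying a curli-deficient strain.

This preparation comes from Salmonella immunoblotting, and its use for E. coli is plausible but untested. I will therefore pilot equal aliquots at zero, one and three cycles, since easy dissociation of the standard proves little. Any negative will be reported as "not detected," with its colony count.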